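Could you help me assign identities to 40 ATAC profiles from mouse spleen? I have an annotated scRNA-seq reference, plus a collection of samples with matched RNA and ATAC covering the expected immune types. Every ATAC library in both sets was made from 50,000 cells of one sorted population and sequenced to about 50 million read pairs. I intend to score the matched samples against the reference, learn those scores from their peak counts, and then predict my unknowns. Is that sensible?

Profiles like yours arise by sampling open chromatin across thousands of cells at once, so an accessible site reliably collects reads. An individual cell usually offers just two copies of each site, and most peaks go unseen. That is when pooling peaks into gene activity scores can improve label transfer, apparently by easing sparsity. With 50,000 cells per deeply sequenced library, you have no such sparsity to justify discarding distal enhancers. Proceed with peaks: count one common set in both collections, normalize them alike, fit your model, and check it on withheld matched samples.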